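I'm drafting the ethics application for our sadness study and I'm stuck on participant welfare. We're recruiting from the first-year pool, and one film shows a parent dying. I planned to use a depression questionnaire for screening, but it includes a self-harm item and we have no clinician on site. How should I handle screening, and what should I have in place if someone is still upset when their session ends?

I'd screen with the PHQ-8, which omits the self-harm item, and exclude scores of 10 or above. Warn that a film depicts parental death so bereaved students can opt out privately, and give everyone support contacts.

For lingering distress, specify these steps:

1. Stop on request or marked distress, keeping full credit.
2. Debrief everyone, show a cheerful clip and recheck mood against baseline.
3. If someone remains upset, stay with them somewhere quiet, call the named supervisor and offer to walk them to counselling.
4. If they disclose suicidal thoughts, contact the crisis service immediately, or emergency services for imminent danger.
5. Offer next-day contact and report the incident.

Agree this route with counselling beforehand, rehearse it with testers, and run sessions only during counselling hours, with 20 minutes spare.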